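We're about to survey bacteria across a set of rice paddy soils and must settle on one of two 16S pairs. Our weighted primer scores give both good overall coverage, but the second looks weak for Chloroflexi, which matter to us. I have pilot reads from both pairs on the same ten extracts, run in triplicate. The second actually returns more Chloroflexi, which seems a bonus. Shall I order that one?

First find out whether those extra reads are an overshoot. Predicted gaps can accompany excesses, because Chloroflexi only need to amplify better than the community average to gain share.

Quantify Chloroflexi, other dominant groups and total bacteria by qPCR in all ten extracts. Convert group copies to fractions of the total, then divide each read fraction by its qPCR fraction. Favor the pair nearest one across groups, allowing for replicate noise and penalizing both directions.

Also see whether simple mismatch totals explain your pilot better than weighted scores. They might, though this is not well established.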